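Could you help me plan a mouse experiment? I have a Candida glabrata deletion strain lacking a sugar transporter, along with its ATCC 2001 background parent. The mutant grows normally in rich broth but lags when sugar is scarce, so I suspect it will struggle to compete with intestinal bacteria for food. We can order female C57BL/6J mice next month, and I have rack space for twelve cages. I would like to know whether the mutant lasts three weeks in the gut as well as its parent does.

Your hypothesis depends on bacterial competitors, so begin with a wild-type pilot on plain water. The customary antibiotics would raise your counts, but even one drug could remove the competition that exposes your mutant's defect.

Untreated mice can carry this yeast for three weeks, mainly in the cecum, at around 10³ CFU/g. That evidence comes from a single facility, however. In other hands, similar doses can disappear within a week, and nobody knows why. Find out what happens in your room before committing the mutant.

1. Acclimate the females and start at eight weeks old, using several filter-top cages. Give standard chow and plain water from arrival onward, with no antibiotics or immunosuppression.
2. Gavage 10⁸ cells once on day 0. Give separately housed controls buffered saline.
3. Collect each animal's stool on days 1, 3, 7, 10, 14, 17 and 21. Early colonies may just be inoculum passing through, so watch for a later plateau.
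4. Weigh and homogenize the samples, then plate on chromogenic Candida agar, always including undiluted material. Add the cecum on day 21.
5. Calculate CFU/g as colonies × dilution factor × homogenate volume ÷ (plated volume × grams of sample). With 50 mg in 1 mL and 0.1 mL plated, the one-colony detection limit is 200 CFU/g. Expect only about five colonies at 10³ CFU/g, and use less buffer or extra plates accordingly.
6. Accept the model if most mice level off and are still positive on day 21, with negative controls. Do not demand 10⁵ CFU/g.

If it passes, compare the strains under the same conditions. Report the fraction positive beside log CFU/g, since the defect may show up as clearance.

If it fails, check inoculum viability and your detection limit, but recognize that the loss may be real. In that case, consider 1 mg/mL ampicillin in the water, knowing that you would be testing fitness in an altered community.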